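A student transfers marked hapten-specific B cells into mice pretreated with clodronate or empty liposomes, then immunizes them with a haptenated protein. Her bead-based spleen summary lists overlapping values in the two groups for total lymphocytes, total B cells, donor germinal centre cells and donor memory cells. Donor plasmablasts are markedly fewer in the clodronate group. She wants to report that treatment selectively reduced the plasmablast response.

**Question 1. Under what circumstances would per-spleen numbers give a false impression of defective priming?**

They can mislead when clodronate diminishes the B cell pool as a whole and donor cells decline along with it. Each subset should then be expressed relative to B cells in the same spleen, with the general loss described separately.

**Question 2. Does her experiment need that adjustment?**

It does not, because her B cell totals are alike. The fold change in a subset's count equals the fold change in the pool multiplied by the fold change in its frequency, and her pool factor is about one. Laboratories have had mixed outcomes on pool loss and the evidence is modest, so anyone repeating the work should check their own totals.

**Question 3. How should she finish the analysis?**

She should compare log-transformed absolute counts as usual, with experiment as a block, and plot every mouse. She should also confirm that plasmablasts form a smaller fraction of donor cells. Together, those findings support her claim of a selective reduction for this immunogen.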